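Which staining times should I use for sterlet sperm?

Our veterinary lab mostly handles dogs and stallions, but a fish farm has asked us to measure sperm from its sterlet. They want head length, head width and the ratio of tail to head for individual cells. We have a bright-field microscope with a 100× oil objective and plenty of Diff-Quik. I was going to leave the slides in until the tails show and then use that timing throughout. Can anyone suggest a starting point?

Best answer: I would start with Spermac instead. In the related Russian sturgeon, Diff-Quik enlarges even fixed heads before the tails become clear, and dips short enough to avoid this leave tails almost invisible. Plain eosin also swells them. If sterlet respond similarly, one standard timing would give you consistently oversized heads and could skew your ratios.

Use the Spermac fixative for 5 minutes, then air-dry for 15 minutes at 37 °C. Solutions A, B and C take 1 minute each, and each is washed off with tap water. Dry the slides, photograph at 1000× and measure about 30 cells per fish, stating that your head includes the acrosome and your tail the midpiece.

In Russian sturgeon this gives sizes near those from electron microscopy, but the evidence is modest and may not transfer. Before running the farm's samples, compare a few stained smears with unstained cells from the same milt, or with electron microscopy values for sterlet. Look for broadened heads and vanishing tail tips. If retiming cures one only by causing the other, try another stain.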